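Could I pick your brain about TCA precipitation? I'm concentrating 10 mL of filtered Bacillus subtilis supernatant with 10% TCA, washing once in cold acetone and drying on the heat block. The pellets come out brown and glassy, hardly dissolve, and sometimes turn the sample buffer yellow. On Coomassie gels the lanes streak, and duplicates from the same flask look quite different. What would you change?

I'd stop using the heat block and wash more thoroughly. Overdrying makes the pellets glassy, and leftover TCA turns the bromophenol blue yellow. Incomplete dissolution then explains much of the streaking and variation.

- Precipitate on ice for an hour, then spin at about 15,000 g for 20 minutes at 4°C in suitable tubes. Mark the outer wall, since protein often forms a film there.
- Remove the supernatant, spin briefly and pipette off the last drops.
- Wash two or three times with 1 mL of cold acetone, breaking up the pellet and respinning each time.
- Air dry for about five minutes, just until the liquid has gone.
- Dissolve in 100 µL of sample buffer. If it turns yellow, add 1 M Tris base a microliter at a time until blue. Heat with shaking and spin before loading.

The brown color probably comes from rich medium, so use a defined medium if expression allows. For stubborn pellets, try 8 M urea without heating, or switch to a centrifugal concentrator.

Bacillus also secretes plenty of proteases, so chill the supernatant and add PMSF and EDTA at harvest. If smearing persists, try an earlier harvest or a protease-deficient strain such as WB800.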